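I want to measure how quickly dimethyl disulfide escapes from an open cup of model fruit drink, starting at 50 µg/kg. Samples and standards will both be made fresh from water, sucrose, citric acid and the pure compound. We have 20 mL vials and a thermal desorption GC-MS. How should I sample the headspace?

Most people would worry about sugar altering volatility, but your standards share the drink's composition.

A subtler question is whether collecting a compound can also create it, which happens when a reactive precursor meets an active surface. With real fruit, steel-cored probes can lose methanethiol, even when their coating contains carbon, and may give inflated polysulfide peaks, perhaps through oxidation on the steel. Not every lab finds this, so fruit analysts should check by spiking the thiol alone. Their alternative is a thin film plus one glass-jacketed PDMS bar, left in still headspace for 150 minutes at 40 °C and desorbed together.

That conversion needs a thiol, and your recipe contains none. Use an ordinary PDMS probe, steel core and all. Seal 3 g from each time point with internal standard, extract for 120 minutes at 40 °C, and read it against your standards.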